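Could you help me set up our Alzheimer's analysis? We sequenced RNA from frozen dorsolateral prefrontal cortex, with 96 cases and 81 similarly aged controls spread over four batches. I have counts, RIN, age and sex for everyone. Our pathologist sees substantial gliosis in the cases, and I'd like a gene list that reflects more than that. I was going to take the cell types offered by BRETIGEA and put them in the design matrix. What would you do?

Homogenized cortex pools RNA from many cells, so a piece rich in astrocytes has more of most astrocyte markers at once. That shared movement is what makes abundance estimable. BRETIGEA's oligodendrocyte progenitor (OPC) markers show very little of it in elderly cortex, yet you will get an OPC number regardless. I would expect to leave it out and proceed as follows.

1. See whether the markers move together. For the leading 100 genes of each type, find the median of all pairwise Pearson correlations across your donors. OPCs usually sit near 0.1, microglia near 0.4 and neurons near 0.7. No formal threshold exists.

2. See whether the choice of markers matters. Generate 100 sets of estimates, each using a random 50 of a type's best 500 genes (25 of the best 250 for OPCs), and correlate the sets. Remove any type that is unstable here and incoherent in step 1. Evidence for OPC instability rests on digital sorting with smaller OPC draws, so run this with your own estimator.

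3. Calculate final values for the survivors. SVD scores are fine. If you prefer digital sorting, take median marker expression on the linear scale to restrain outliers.

4. Use expression that hasn't been corrected for covariates, with the design `~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`. Proportions adding to one require dropping a type as the baseline.

5. Make sure the biology looks sensible. On a proportion scale, expect cases to have neuronal estimates lower by a tenth to a fifth, with microglia somewhat higher. Don't report that as absolute cell loss.

6. Set the results beside a fit without composition. Many neuronal decreases and glial increases should shrink after adjustment, and changes in the opposite direction may emerge.

To locate a change within a cell type, you'd need further work, such as diagnosis-by-abundance interactions on linear-scale expression. Most such hits fail to recur, so line up a second cohort.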